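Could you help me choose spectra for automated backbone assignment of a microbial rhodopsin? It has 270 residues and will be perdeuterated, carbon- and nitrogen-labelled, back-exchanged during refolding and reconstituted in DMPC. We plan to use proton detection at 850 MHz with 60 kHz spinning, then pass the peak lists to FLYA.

You will be asking software to join a great many similar pieces. When pieces are sorted by a shared label, and labels start to coincide, it cannot tell which belong together. Here the label is the amide peak, through which carbon shifts are grouped before being matched to a neighbour's. Among 270 residues, overlapping amides and similar carbon shifts will probably leave many links undecided, however sharp the lines.

In a barrel this large, the six standard carbon-matching 3D spectra may assign only a quarter of the sequence, and one extra linking pair can roughly double that. The evidence is thin, so for your helical protein this is a suspicion.

Still, budget now for the six plus a pair. Record (H)CANH, then run short sensitivity trials. If signal allows, add 4D (H)COCANH and (H)(CO)CACONH, which tie CO to CA within single peaks. Otherwise add the nitrogen-linking 3Ds, (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. Run FLYA with and without the pair to learn what it contributes in your rhodopsin.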